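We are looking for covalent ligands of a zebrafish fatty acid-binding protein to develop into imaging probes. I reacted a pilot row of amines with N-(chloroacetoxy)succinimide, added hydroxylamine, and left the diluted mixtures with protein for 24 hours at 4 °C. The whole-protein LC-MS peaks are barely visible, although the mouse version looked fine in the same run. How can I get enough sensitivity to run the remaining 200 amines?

Most people would inject more sample or retune the source, but your mouse spectra suggest the instrument is working. Neither adjustment addresses hydroxylamine, which can cause signal loss in one protein and leave a near relative unaffected. Why it does so is not established, so test it directly.

Set up four tubes of zebrafish protein. Give one DMSO, one hydroxylamine, one a quenched mock reaction without amine, and one the same mock reaction unquenched. Match your assay concentrations, buffer and full cold incubation, then compare raw protein intensities and mass shifts.

If both hydroxylamine tubes fade while the unquenched mock gives strong, mainly unmodified protein, run your library with no quencher. Should that mock show extensive additions of about 76 Da, cut back the ester or purify first. If even the DMSO tube fades, investigate the protein and buffer instead.

Keep reagent-only wells on every plate. Pursue compounds that give the expected adduct just once and outperform their purified parent at the same concentration, then purify and retest them before designing probes.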